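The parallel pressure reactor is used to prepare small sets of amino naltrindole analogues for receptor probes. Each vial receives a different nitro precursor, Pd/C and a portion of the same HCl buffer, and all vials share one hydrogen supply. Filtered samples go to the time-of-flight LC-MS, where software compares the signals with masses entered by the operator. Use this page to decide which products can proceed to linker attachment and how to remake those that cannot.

1. Enter each amine's [M+H]⁺ and that value plus 33.96. A list confined to reduction products overlooks monochlorinated amine, which can form in HCl despite the hydrogen and palladium. An amine at 430.21, for example, needs an entry at 464.17.

2. Process positive-ion data. In negative mode, a chloride adduct of the desired amine mimics the nominal masses you are seeking.

3. Inspect every match for a coeluting signal two units heavier at about one-third the height. This pattern marks one chlorine. The pair should normally have its own retention time, distinct from the target's.

4. Search also for nitro precursor (+30), hydroxylamine (+16) and over-reduced material (+2), because these call for different corrections.

5. Assess each vial separately. Chlorination is documented only qualitatively for one substrate, and its mechanism is unknown, so some analogues may show none.

6. Purify affected products before coupling, since the contaminant also has a reactive amine.

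7. Take a proton NMR spectrum of the isolated contaminant if its structure matters. The likely but unproven site is C-1 or C-2, which would leave a one-proton singlet in place of two phenol-ring protons near 6.6–6.7 ppm. Integrate it, because the original two can also appear as a singlet.

8. Remake affected compounds from their free bases, replacing the shared HCl buffer with an acetic acid system. This is the most important change, because it removes the chlorine source.

9. Alternatively, work in a vented flask under nitrogen, which lets evolved gas escape. Use about 20 mL of ethanol per mmol, add wet Raney nickel in portions, and drip in about eight equivalents of hydrazine. Stir vigorously at room temperature for about an hour. Filter through Celite and wash with ethanol, methanol and hot methanol. Keep the cake wet, because it can ignite when dry.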